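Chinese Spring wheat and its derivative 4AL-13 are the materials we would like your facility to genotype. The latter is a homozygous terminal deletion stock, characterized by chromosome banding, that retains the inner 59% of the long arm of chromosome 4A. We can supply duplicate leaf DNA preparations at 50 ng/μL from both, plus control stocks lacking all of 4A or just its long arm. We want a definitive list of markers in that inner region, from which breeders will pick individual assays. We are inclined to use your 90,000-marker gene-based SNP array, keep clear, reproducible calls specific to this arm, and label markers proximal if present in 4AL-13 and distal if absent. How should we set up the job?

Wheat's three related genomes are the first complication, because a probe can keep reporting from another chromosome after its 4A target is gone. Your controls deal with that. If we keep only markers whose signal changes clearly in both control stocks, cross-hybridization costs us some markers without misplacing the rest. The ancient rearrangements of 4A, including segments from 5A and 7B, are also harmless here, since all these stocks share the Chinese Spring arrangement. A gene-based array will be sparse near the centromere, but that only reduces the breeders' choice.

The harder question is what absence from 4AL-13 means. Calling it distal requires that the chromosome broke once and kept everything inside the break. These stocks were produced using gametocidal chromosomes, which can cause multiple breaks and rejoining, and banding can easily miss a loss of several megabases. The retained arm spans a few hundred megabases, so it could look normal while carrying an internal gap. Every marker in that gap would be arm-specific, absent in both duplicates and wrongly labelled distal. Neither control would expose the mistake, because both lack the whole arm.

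Does the same breakage and rejoining also undermine presence? If a small piece of the outer arm had reattached to the broken end, banding could miss that too. Its markers would be arm-specific and present in both duplicates, so they would enter the proximal list while belonging far outside your region. That is the costlier mistake, because a breeder may rely on just one assay.

The description of the stock cannot tell us whether either event happened, but marker order can. A simple terminal deletion gives one switch from present to absent along the arm. An internal loss leaves a gap before that switch, while a retained fragment gives a block of positive calls beyond it.

We would run all four stocks in duplicate, then order the arm-specific markers on the Chinese Spring reference genome. We would list a marker as proximal only when it is present in 4AL-13 and maps inside the main breakpoint, withholding conflicting or ambiguous placements. Most calls should agree, and we would be confident in those that do.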